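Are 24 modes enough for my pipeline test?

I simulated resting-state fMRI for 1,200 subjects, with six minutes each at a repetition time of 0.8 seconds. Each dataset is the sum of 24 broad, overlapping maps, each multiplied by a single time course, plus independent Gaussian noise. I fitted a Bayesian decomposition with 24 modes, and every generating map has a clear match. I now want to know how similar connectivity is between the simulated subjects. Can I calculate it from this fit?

Best answer: Yes, use the fit you have.

With real scans from a large cohort, a fit this coarse would deserve a second look. A real broad network usually contains several temporally distinct signals, and forcing them into one time course probably creates spurious edges that differ between people. That is the reason to run stochastic PROFUMO at 100–150 modes, where the subcomponents can have overlapping modes of their own.

However, you generated each map's activity from a single time course. There are no subcomponents to merge, and you have recovered all 24 sources. Extra modes would have no further signal to capture.

Compute each subject's Tikhonov-regularised partial correlations, starting with a parameter of 0.01, and apply z = atanh(r) to the 276 edges above the diagonal. Correlate these edge vectors for every pair of subjects and report the mean. Then repeat the calculation with the generating time courses. Comparing the two answers will show whether your pipeline exaggerates or understates the similarity you built in.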